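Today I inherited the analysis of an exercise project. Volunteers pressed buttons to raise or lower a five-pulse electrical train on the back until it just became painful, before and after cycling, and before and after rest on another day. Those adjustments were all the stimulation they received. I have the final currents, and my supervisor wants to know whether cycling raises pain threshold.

A self-adjusted threshold describes pain while the person controls and expects the stimulus. That causes trouble when the setting is later imposed unpredictably among painful trials, where it tends to hurt more. Here nothing was replayed, and every measurement was made under the volunteer's own control, so I need no downward correction.

I will use the currents as recorded, calculate after minus before for each day, and compare cycling with rest within each person. I will report that paired difference in self-adjusted threshold with its confidence interval.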